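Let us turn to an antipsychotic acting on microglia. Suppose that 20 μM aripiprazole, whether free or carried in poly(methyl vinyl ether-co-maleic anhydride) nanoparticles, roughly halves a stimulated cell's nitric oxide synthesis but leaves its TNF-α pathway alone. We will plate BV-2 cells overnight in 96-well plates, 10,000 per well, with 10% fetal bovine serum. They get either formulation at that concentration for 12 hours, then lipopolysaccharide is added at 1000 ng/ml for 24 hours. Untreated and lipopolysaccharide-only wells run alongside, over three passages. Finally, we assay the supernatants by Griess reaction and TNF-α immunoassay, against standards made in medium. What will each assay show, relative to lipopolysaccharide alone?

The first thing I'd weigh is cell loss, since fewer living cells would lower both readouts. Aripiprazole at 20 μM is about 9 μg/ml, which could stress cells in serum-free medium, but it binds albumin strongly, so 10% serum leaves much less free. The polymer, probably tens of μg/ml, is generally well tolerated, and 1000 ng/ml lipopolysaccharide is a routine BV-2 stimulus. Mimicking your effect would take the loss of about half the cells, which is unlikely and would pull TNF-α down too.

Next is whether nitrite is too scarce to measure or limited by substrate. Your cells should reach roughly 30,000 to 60,000 per well and produce roughly 10 to 40 μM nitrite in 100 to 200 μl. Half of that still clears a Griess detection limit of about 1 to 2 μM. Arginine, at 400 μM or more in the usual media, will not run out and let treated wells catch up. Nitrite accumulates mainly from about six hours after stimulation, with the drug present throughout.

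TNF-α will probably reach several ng/ml, whereas many immunoassays top out near 1 ng/ml. Ordinary dilution into the standard range prevents saturation from hiding a difference.

With either formulation, expect nitrite at roughly half the lipopolysaccharide-only level, slightly more before subtracting the untreated baseline, and TNF-α essentially unchanged. Untreated wells should be low in both assays, and free and nanoparticle drug should look alike.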